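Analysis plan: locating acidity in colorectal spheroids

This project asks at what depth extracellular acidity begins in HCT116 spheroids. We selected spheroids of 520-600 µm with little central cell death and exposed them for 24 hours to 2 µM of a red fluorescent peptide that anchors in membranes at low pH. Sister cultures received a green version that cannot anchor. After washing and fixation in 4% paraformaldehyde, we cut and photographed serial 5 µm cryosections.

We will not fit a curve that decays from the surface. Under these conditions, pH-low insertion peptide (pHLIP) variant 3 is expected to be brightest by far in the core, most likely because acid-inserted molecules build up even when delivery is slow. A decay model would mistake moderate adsorption in the outer 50 µm for the main signal and miss the rebound after the dip at about 50-100 µm.

1. We will use each spheroid's widest section, because glancing cuts can miss the core.
2. Background will be subtracted, and intensities averaged in concentric 20 µm rings.
3. To account for the different dyes, we will compute S(d) = P(d) − K(d) × P(rim)/K(rim), where P is pHLIP, K is the K-pHLIP control, and d is depth.
4. The acidic boundary will be placed where pHLIP turns upward after the dip without a matching rise in the control.

The expected depths derive from one colorectal line, so our own profiles will decide the boundary. Dim cores will prompt tests of incubation time and spheroid diameter. We will report no pH values without separate calibration.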